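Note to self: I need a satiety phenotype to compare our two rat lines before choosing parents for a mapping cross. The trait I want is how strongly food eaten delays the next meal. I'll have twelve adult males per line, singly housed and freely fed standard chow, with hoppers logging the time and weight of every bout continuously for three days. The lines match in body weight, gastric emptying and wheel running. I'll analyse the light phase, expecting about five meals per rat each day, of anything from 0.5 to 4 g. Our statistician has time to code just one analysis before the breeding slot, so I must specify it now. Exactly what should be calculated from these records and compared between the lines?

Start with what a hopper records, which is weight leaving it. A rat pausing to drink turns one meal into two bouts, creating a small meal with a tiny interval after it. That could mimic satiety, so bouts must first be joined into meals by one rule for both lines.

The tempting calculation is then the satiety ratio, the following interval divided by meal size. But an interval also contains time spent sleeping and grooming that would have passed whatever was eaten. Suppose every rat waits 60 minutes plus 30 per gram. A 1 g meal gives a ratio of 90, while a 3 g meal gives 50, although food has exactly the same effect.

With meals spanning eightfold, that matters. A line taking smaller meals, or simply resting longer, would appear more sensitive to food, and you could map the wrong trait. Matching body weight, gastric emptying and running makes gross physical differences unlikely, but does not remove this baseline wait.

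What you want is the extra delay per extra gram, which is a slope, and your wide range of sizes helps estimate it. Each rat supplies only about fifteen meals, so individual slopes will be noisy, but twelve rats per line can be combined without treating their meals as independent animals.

Before fixing the model, ask what the rat can sense when it stops eating. It responds to what its gut holds, including anything left from earlier meals. A half-gram snack soon after a 4 g meal might be followed by a long wait, and crediting that wait to the snack would distort the slope. Lines that space their meals differently could be distorted differently, despite equal emptying rates.

We therefore need a running balance over all three days, in which eating adds grams and emptying removes them. The hopper cannot tell us the emptying curve. A rate proportional to the square root of current contents is known to serve reasonably in rats, and your emptying measurements can supply one constant for both lines.

Calculate that estimated fullness at the end of every light-phase meal, and fit the following interval against fullness, line and their interaction, with random intercepts and slopes by rat. Compare lines by the interaction, in minutes per gram, keeping it distinct from any difference in baseline wait. Because fullness is modelled, rerun the same code with the emptying constant at half and one and a half times its value. I am confident in the approach, although a small line difference may escape detection.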